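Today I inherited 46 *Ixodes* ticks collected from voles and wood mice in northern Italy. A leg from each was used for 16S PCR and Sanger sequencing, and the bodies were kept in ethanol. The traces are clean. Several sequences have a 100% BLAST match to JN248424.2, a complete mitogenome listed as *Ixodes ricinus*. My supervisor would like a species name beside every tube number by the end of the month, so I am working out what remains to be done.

I should verify that the matching region clusters with independently identified *I. ricinus*, and that the other candidates have 16S references, before naming anything. The 16S region of JN248424.2 actually matches *I. acuminatus*, a plausible tick on rodents. Copying its label could turn those specimens into records of the major Lyme vector, however strict my identity threshold.

First I will list the ticks expected on these hosts locally, with synonyms, including *I. redikorzevi* as a proposed synonym of *I. acuminatus*. I will note gaps for each marker, because BLAST cannot suggest a species it has no correctly named sequence for. Then I will gather several independent records per species, favouring morphologically identified vouchers and sequencing our own where necessary.

The decisive job is to trim everything, mitogenomes included, to my amplicon, align it with my queries and build a bootstrapped maximum-likelihood tree for each marker. References that land in another species or far from their own come out until verified. With the remainder, I will divide differing sites by compared sites and place cutoffs in the gap between within-species and between-species distances.

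I will also compare each query with the other records sharing its top hit's name. If my ticks are distant from all other *I. ricinus*, they may not even belong to that complex.

After that come morphology and COI, which gives me a different set of references. Suspected hybrids or shared mitochondria would call for nuclear markers. Where host or morphology disagrees with a hit, I will examine the record as well as possible contamination. Agreement earns a species name, while anything else gets a provisional one and a retained voucher.

Finally, I will run known specimens that I kept out of the database. One odd record tells me neither how common the problem is nor whether misidentification or faulty assembly caused it.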